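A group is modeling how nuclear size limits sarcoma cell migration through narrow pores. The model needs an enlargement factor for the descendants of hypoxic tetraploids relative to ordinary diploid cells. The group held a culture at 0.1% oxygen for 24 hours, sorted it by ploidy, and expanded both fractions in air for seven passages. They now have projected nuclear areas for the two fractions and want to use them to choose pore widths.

Dividing the tetraploid median by its diploid sibling's assumes that sorting erased the exposure. Yet exposed diploids can enlarge over later passages, while unexposed diploids stay unchanged.

Let normal area be A, with enlargement factors t for tetraploids and d for exposed diploids. The sibling ratio is tA/dA = t/d, which approaches one as d approaches t. Recovering t requires dividing by A, so measure A in never-hypoxic, passage-matched diploids.

Evidence for this drift comes from one line. Check every fraction after sorting and again at the passage used for migration.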